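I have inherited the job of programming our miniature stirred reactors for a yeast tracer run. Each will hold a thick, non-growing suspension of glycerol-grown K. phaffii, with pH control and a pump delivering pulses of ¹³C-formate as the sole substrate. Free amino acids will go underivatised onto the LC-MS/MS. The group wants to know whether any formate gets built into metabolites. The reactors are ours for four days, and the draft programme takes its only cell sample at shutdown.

I will move the main sample to about 24 hours, add one at 2 hours to see where label enters, and keep a late one just to look for loss.

The pumps make a long run tempting, but all they guarantee is that formate is present. Each molecule oxidised gives one NADH, and assimilation needs both ATP and reducing power. The cells probably run short of energy however faithfully I feed them. Their free pools then refill from unlabelled biomass, so a shutdown sample could understate incorporation or miss it. A different spectrometer cannot recover label that has left the pool.

I'll restore formate to 30 mM every eight hours and measure the residual before each pulse, since the pump log only records delivery. My consumption rate is (concentration after the last pulse − concentration now)/(hours elapsed × cell density). If it plunges before 24 hours, I take the main sample immediately.

Replicate vessels on ordinary formate will be my controls. Every sample goes into 60% methanol at about −27 °C, quickly onto a filter, and then into hot 75% ethanol.

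There are no derivatising groups to account for, but I still need to correct for any unresolved natural isotopes of the other elements. Then I divide each isotopologue area by the total. I'll use only ions whose controls sit within 5% of the theoretical pattern, and count a fall in M+0 relative to controls only if it beats both that measured error and vessel-to-vessel scatter.

Serine and methionine come first. I need product ions that have lost the carboxyl carbon, because carboxyl label alone might be recaptured ¹³CO₂.

Support for the one-day figure is slim, and our reactors may shift it. Comparing the late sample with the main one will tell me how much label we actually lose.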